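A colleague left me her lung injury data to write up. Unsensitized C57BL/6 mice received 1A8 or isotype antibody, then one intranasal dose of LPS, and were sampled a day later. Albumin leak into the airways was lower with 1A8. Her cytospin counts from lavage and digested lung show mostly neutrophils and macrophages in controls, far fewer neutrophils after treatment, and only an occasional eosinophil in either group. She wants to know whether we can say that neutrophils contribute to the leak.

Data like these arise when LPS triggers chemokines that draw neutrophils into the lung within hours. The 1A8 antibody binds Ly6G and depletes cells that carry it, so the difference between groups reflects whichever cells were lost.

That would need more thought in an allergic lung or after a Th2-biased vaccine. Eosinophils are abundant there, many can express Ly6G, and they can fall along with neutrophils. Such a fall would call for an eosinophil-directed comparison before I assigned the effect.

Her slides, however, show hardly any eosinophils even in the isotype group, as I would expect after a single LPS dose without sensitization. There was no substantial eosinophil population to lose, so an anti-CCR3 arm would use mice for little gain. She also counted by morphology, which means epitope masking cannot account for the missing neutrophils.

I will report neutrophil loss as 100 × (1 − treated count / isotype count), give the albumin difference with its confidence interval, and write that the result supports a neutrophil contribution to the leak.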